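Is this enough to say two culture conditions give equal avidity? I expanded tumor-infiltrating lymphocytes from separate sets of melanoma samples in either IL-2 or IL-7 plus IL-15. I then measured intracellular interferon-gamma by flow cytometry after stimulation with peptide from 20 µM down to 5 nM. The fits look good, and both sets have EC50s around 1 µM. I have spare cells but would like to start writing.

Not yet. Your cultures contain many clones, and the midpoint mostly describes the commonest responders. Making a tenth of them a thousand times more sensitive would lower EC50 by only about 20%. Their signature would be a shallow tail running below your last dose.

Restimulate at matched expansion, continuing in tenfold steps to about 10 pM. Include several unstimulated tubes, and acquire enough events to resolve a few percent of the top response. Decide beforehand that each culture's score is the lowest concentration with at least twice the unstimulated cytokine-positive frequency, before subtraction. Require the preceding doses to be positive too, so that stray events cannot set the score. Compare scores by Mann–Whitney, tying cultures still positive at the bottom, and report EC50 second.

A bigger response also stays detectable longer. Check that backgrounds and specific-cell frequencies are comparable, then divide each curve by its maximum and see whether the tail remains.

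Support for this approach is thin, and your cultures may have no tail, so rerun a few before concluding anything.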